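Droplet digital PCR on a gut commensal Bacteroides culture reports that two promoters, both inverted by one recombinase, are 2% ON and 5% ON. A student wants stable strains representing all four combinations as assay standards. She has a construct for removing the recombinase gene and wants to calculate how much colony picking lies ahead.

These percentages arise from individual cells flipping with unequal preferences. Deletion halts each cell where it stands, so, assuming independence, double-ON deletants occur at p = 0.02 × 0.05 = 0.001. All n independent picks miss with probability (1 − p)^n, so 95% success requires n = ln(0.05)/ln(1 − p), roughly 3,000. Raising p to 0.1 would cut that to about 30. She should therefore return the recombinase to one deletant on a replicating plasmid, which can remove the preference. Because support comes from a single enzyme, she should remeasure orientations. Once they are mixed, she can cure the plasmid by antibiotic-free passage and type the relocked clones.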